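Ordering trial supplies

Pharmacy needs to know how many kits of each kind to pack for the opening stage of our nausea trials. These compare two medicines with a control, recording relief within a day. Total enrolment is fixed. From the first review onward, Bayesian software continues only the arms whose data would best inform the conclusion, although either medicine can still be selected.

Responses accumulate only in continuing arms, so a dropped arm keeps its early estimate, lucky or otherwise. This probably explains why expected-loss dropping can inflate false positives despite fixed enrolment.

1. Simulate ineffective medicines with dropping active, because single-stage calculations miss this inflation.
2. Extend the opening stage by whole batches until familywise error meets target, so that dropping rests on steadier estimates.
3. Check power before tuning any stopping threshold, because that tuning must preserve both targets.
4. Validate on fresh runs, then order kits, since the calibrated stage determines the quantities.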